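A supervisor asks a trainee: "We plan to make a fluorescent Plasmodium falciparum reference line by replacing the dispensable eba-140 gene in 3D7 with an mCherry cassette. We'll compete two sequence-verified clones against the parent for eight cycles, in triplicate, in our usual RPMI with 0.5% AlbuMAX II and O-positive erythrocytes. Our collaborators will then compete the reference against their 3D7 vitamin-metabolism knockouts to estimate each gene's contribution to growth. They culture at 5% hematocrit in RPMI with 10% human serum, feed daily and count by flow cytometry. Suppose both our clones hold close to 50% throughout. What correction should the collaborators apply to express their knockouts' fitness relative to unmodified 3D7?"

If both clones stay near 50% for eight cycles, we have a sensitive null result, since even a 5% cost per cycle would take them to about 40%. Agreement between two verified clones makes a chance compensating mutation unlikely. We might also worry about reference parasites losing fluorescence and being counted as competitors, but appreciable silencing would have pulled our red fraction down.

Now we ship the line. It leaves AlbuMAX for human serum and probably meets different donors' erythrocytes. We deleted an invasion ligand that binds glycophorin C, so its dispensability depends on other invasion routes making up the difference. They evidently do in our flasks. Serum changes the lipid supply and the proteins surrounding an invading merozoite, and we haven't measured the cost of either the deletion or the cassette there. We might guess that it stays small, but that would be a guess.

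The competitor changes too. We calibrated against our 3D7, whereas their knockouts descend from theirs, and separately maintained stocks can differ in growth rate. Finally, the mixture passes through their cytometer, where dim rings may fall into the negative gate and be scored as knockouts. A pure reference sample would reveal that readily.

What we want is knockout fitness relative to its parent. That equals knockout relative to reference, multiplied by reference relative to that parent, with both measured under the same conditions. Our experiment supplies the second term only for our medium and stock. If it were really 0.95 in their hands, a harmless knockout would seem about 5% fitter per cycle, and one with a real 5% defect would look neutral. Replication would preserve that bias.

So we can't give them a correction from our data, and assuming none risks shifting every gene's estimate. We should ask them to compete the reference against their own unmodified parent alongside the knockouts, in the same serum and blood, with a reference-only culture to set the gate. They should then multiply each knockout-to-reference fitness by that measured reference-to-parent value.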